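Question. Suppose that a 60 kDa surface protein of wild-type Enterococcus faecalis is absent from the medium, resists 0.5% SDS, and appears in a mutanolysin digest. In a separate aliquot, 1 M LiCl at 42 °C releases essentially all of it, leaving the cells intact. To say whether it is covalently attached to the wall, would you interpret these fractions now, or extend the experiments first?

Model answer. Attachment is being judged by what a protein is recovered with, which can confuse a structure's components with material clinging to it. In wall fractionation, this happens when a protein withstands every wash. It then looks anchored, although cells without sortase can give the same pattern, so a mutant control or chemical evidence is required.

That error depends on a failure to extract. Here, salt removes the protein from intact cells, and salt does not break a covalent link to peptidoglycan. Resistance to SDS is no contradiction, since the washes disrupt different interactions, and digesting the wall naturally frees whatever was bound to it.

I would interpret the fractions now, and report that the protein is non-covalently associated with the cell surface.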